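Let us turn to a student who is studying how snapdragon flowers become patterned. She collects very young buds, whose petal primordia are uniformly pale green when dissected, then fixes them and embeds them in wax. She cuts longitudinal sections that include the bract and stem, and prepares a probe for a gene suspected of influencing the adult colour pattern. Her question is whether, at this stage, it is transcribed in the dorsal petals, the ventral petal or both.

Does she need to do anything special before the slides go into solvent? Think about when she would. In older snapdragon petals, magenta and yellow can come through embedding and then wash away during dewaxing and hybridization. If you want to compare a transcript with those colours, you photograph the section in its wax, since that saves you from matching it to a picture of a whole flower.

But her primordia were pale green before they ever met fixative. They have no magenta or yellow pattern to lose. And she is asking about position, which she can read from anatomy that will still be there at the end.

So she goes straight ahead. She dewaxes, hybridizes with antisense and sense probes, develops the signal and photographs the finished slides. She identifies the dorsal side as the one towards the stem and the ventral side as the one towards the bract, then scores expression in several buds. An extra round of pigment photographs would add nothing to her answer.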